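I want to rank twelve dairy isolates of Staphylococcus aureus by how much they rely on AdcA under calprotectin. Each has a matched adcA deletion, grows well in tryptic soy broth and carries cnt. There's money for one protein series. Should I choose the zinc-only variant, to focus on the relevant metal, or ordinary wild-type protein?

That focus comes from switching off part of the reagent. Anything that part used to remove now reaches the cells, and your ranking may pick up their differing responses to it.

In this case, manganese and ferrous iron stay available, and probably hamper zinc collection through Cnt's broad-spectrum metallophore. Cells then lean harder on AdcA. An isolate could top your list because its Cnt route is easily disrupted, while scarcely needing AdcA against real calprotectin. The evidence is too thin to assume that all twelve would shift equally.

Buy wild type. The variant sets up different metal conditions and can produce an adcA defect where native protein gives none. Use one batch of medium, with added manganese and zinc fixed at 1 µM each, and cover each parent's range from uninhibited to strongly inhibited. Normalise every strain to its untreated growth, then rank the mutants' shortfalls at matched doses, allowing ties where no defect is detectable.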